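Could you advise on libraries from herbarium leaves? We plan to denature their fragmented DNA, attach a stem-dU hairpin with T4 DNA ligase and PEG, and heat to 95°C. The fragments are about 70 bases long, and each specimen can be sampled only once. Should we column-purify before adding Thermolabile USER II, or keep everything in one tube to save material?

The single tube keeps your DNA together with everything used to prepare it, and such company can stop a reaction from finding or acting on its target. In seawater extracts, negatively charged surfactants hide positively charged ones from a dye, probably by pairing with them, so pooling extracts can reduce the signal.

Your spent ligation could similarly leave hairpins closed, and irreplaceable fragments unsequenced. With cDNA, USER II opens only about 10% of ligated molecules in the heated mixture, although it cuts free adapter well in ligation buffer. The cause is unknown. Cleanup gives around 85% cleavage for about 10% loss. I suspect the same for leaf DNA, though trace amounts may recover less well.

Take the column, choosing one that retains short single strands, and keep the dU in the stem, where cleavage beats the loop. Digest with 2 U in 20 µL of fresh CutSmart for 15 minutes at 37°C. Before committing specimens, take a 70-base mimic through both routes, with and without USER II. On a denaturing gel, the intact ligated band should fade much more after cleanup.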